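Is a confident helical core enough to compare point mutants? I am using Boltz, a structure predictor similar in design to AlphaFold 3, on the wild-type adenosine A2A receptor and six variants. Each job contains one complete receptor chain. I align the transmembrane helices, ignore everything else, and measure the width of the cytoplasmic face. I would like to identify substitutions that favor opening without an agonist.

Best answer: No, because the residues you ignore still took part in the prediction. A2A has a long, flexible C-terminus. AlphaFold 3 can tuck such a tail into a receptor's own effector site, effectively supplying a binding partner you never requested. A confident core can therefore owe its width to a segment with very low confidence. A variant might look activating simply because its tail lands there more often.

I cannot say how often Boltz does this, but it also predicts the whole chain jointly, and you can check directly. Show all residues and tally cavity occupancy for each variant. Then use an experimental A2A structure to locate the end of helix 8, stop all seven input sequences just past it, and produce roughly 100 new models apiece. Confirm that helix 8 survives and that a nearby endpoint gives similar widths.

Compare each shortened mutant with the shortened wild type. Widening seen only with the complete chain points to the tail. Widening that remains makes that variant a candidate for a basal signaling assay.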